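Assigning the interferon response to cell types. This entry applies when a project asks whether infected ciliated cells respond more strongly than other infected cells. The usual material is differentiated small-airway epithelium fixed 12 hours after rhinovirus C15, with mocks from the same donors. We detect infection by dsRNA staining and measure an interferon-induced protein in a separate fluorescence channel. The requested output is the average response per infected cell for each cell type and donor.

Group cells by FOXJ1 before averaging any response, and treat their cilia as a separate readout. At this time, infection can scatter apical acetylated α-tubulin while FOXJ1 persists. Grouping by tufts could credit the response of damaged ciliated cells to another cell type.

1. Add FOXJ1, tubulin and nuclear stains to the panel. Pair J2 anti-dsRNA (IgG2a, 1:1000) and 2A5 anti-FOXJ1 (IgG1, 1:200) with isotype-specific secondaries, since both come from mouse. Use directly conjugated anti-acetylated tubulin last. Do not substitute CDHR3, which falls during infection.
2. Calibrate FOXJ1 on tufted and untufted cells in the matching mock, where virus has altered neither group.
3. Image the entire thickness with planes no more than 1 µm apart. Follow dsRNA to its nucleus in side views, because ring-shaped signals can accompany a nucleus pushed toward the surface.
4. Place FOXJ1-positive cells in the ciliated group even when bare. This step does the most to protect the comparison. Add obviously tufted FOXJ1-negative cells with a flag. Cells lacking both are non-ciliated, and untraceable cells go on a separate list.
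5. Note whether tubulin is apical, dispersed or absent, so that the response can also be related to damage. Missing staining does not establish that cilia fell off.
6. Within each donor, calculate each group's mean response and its share of scorable infected cells. Recalculate with tuft-based groups to reveal how much the conclusion depends on classification. Give cell counts, since the non-ciliated group may be too small to compare, and note that shed cells are unmeasured.
7. Confirm the premise locally, because other labs report mixed outcomes and the support comes from one genotype and few donors. Bare FOXJ1-positive cells may simply be immature, so look for an excess among infected cells over bystanders and mocks. If flagged infected cells are common, FOXJ1 may be unreliable here. Recheck its stability for later times or other viruses.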